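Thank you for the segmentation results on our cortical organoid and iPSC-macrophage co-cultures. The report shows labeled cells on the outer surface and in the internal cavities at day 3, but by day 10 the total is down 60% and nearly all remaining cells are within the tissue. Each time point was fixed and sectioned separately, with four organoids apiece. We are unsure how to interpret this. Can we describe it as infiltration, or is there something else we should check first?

I would not call it infiltration yet, because losing the surface and cavity cells could produce the same picture without any cell moving inward. With the total down 60%, if about 40% of the cells were already within the tissue at day 3, the number there has hardly changed.

Start by comparing the absolute number of cells within the tissue at each time point, along with their density and distance from the nearest outer or cavity surface. Plot each organoid as one replicate, using comparable section depths. More cells lying deeper would support infiltration, although proliferation could contribute, which Ki67 or EdU would help assess. A flat or falling number would fit selective retention. Growth alone can lower counts per section, so estimate totals per organoid too.

Next, find out where the other cells went. Loosely attached macrophages are easily removed by medium changes, fixation and section washes, and separately processed batches may lose different amounts. Check the raw images for cells missed at mask edges or stranded on the glass. Death is also plausible, particularly if the medium lacks CSF1 or IL-34. Cleaved caspase-3 can help, although a negative result will not exclude earlier death. If your label is a dye, confirm with Iba1 that it has not faded.

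For the next run, wash off unattached cells at a fixed time, collect at days 1, 3, 6 and 10, and count cells in the spent medium. Aim for six to eight organoids per time point, repeated across three differentiations. Image them intact before and after fixation, then embed and stain all time points together. Live confocal imaging of cells crossing the surface would be the most direct evidence, while cleared whole organoids are a good alternative for counting without sectioning losses.

For now, you could write: "By day 10, total labeled cell counts were 60% lower than at day 3, and the remaining cells were predominantly within the tissue."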